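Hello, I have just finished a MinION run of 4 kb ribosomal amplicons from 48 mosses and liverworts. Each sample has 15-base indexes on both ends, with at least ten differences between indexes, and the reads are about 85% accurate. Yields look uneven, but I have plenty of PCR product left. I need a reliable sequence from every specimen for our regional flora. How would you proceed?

Assign reads only when both indexes match within two edits. Despite your spacing, allowing four can mix specimens and make consensuses roughly ten times more error-prone. Aim for 100 or more filtered reads apiece. For specimens under 30, try three edits, and resequence your leftover product if that fails.

These limits rest on slim evidence, so check that each specimen's reads are free of other pooled taxa. Also compare consensuses from repeated subsamples at several depths with independent references, and sequence more if accuracy has not leveled off.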